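Activity probes are meant to report working proteases by bonding a dye to them. I read, though, that some also mark serum albumin, even with their reactive group removed. For unknown reasons the label stays on through a denaturing gel, and it inflates any activity estimate based on the whole lane.

Then there are the vortices that appear when acid and base flow into a shallow well to turn a surfactant on and off. They look like its doing, but the feeds generate them with no surfactant formed, possibly by buoyancy. Each time, the designed chemistry gets undeserved credit until someone keeps the setup and disables that one step.

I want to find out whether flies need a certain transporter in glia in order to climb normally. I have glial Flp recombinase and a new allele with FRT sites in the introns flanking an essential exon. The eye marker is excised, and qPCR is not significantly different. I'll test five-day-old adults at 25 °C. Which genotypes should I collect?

Excision is my designed chemistry, while the FRT insertions, like the dye and the feeds, are there regardless. If they damage the gene, comparing homozygotes with heterozygotes, both carrying Flp, could make a neuronal or muscle defect look glial.

A floxed mouse allele can be practically null without recombinase, even with intronic sites, no cassette and no significant qPCR change. I can only suspect this of my FRT allele, so I'll test it. I'll intercross unbalanced heterozygotes without Flp and look for 25% homozygotes. Then I'll assay climbing and protein in heterozygotes and homozygotes, each with and without Flp. If Flp-free homozygotes are normal on both counts, a deficit unique to homozygotes with Flp implicates the recombined cells. Otherwise, glia get credit only for whatever further deficit Flp adds.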